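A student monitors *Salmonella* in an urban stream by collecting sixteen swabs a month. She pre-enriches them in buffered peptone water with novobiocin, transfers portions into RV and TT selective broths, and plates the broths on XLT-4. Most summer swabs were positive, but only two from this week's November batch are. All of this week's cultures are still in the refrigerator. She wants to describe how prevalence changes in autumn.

**1. The usual rule scores the other fourteen swabs negative. What is wrong with it?**

Both broths can miss *Salmonella* that remains culturable in the pre-enrichment. Their recovery can also fall for months at a stretch, so her autumn decline could have arisen in the laboratory.

**2. What should she do before scoring them?**

At BSL-2, she should streak the fourteen refrigerated pre-enrichments straight onto XLT-4, incubate at 37°C, and examine the plates at 24 and 48 hours. She should purify up to three suspect colonies and confirm them by agglutination or PCR. Any confirmed isolate makes that swab positive, and the rest are "not detected." Plating on transfer day, alongside the broths, would avoid storage losses.

**3. How can she tell whether the seasonal pattern is real?**

Evidence from other waters is limited, so she needs a full year with unchanged routes. She should calculate each month's share of positives that both broths missed and plot prevalence with and without them. Her broth-only summer figures cannot be compared with the new combined totals.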